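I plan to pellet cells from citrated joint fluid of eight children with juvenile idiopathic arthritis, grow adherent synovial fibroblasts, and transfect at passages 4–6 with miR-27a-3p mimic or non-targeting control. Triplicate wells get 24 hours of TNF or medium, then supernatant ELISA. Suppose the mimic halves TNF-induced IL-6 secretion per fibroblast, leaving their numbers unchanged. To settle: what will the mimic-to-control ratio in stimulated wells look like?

The ELISA measures IL-6 accumulated over 24 hours, which depends on the number of secreting cells, their output per cell and the volume of medium. Cell numbers and volumes match between arms, so a change in output per fibroblast should carry through to the supernatant in proportion.

The main thing that could weaken that link is another source of IL-6. Joint fluid contains many neutrophils, lymphocytes and monocytes, and macrophages adhere alongside fibroblasts at first. If they supplied much of the IL-6 and were unaffected by the mimic, the ratio would move towards 1. However, neutrophils die quickly, lymphocytes leave with medium changes, and macrophages barely divide and are diluted at each split. By passages 4–6 the cultures should be overwhelmingly fibroblasts, and the original fluid, with its cytokines and citrate, will have long since been washed away.

Basal secretion makes only a small difference, because TNF usually raises IL-6 many times over in these cells. As an illustration, if control wells rise from 1 unit to 20 and the mimic halves only the induced 19 units, the mimic wells contain 10.5 units, giving a ratio of about 0.53. Subtracting each arm's medium-only value returns 0.50.

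Absolute concentrations may differ severalfold between children, but that cancels when each culture is compared with its own control. With supernatants diluted into the range of the standard curve, average the triplicates, calculate one ratio per child, and summarise the eight ratios as a geometric mean with a confidence interval.

The mimic-to-control ratio in stimulated wells should be about 0.5, with individual children scattered around that value.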